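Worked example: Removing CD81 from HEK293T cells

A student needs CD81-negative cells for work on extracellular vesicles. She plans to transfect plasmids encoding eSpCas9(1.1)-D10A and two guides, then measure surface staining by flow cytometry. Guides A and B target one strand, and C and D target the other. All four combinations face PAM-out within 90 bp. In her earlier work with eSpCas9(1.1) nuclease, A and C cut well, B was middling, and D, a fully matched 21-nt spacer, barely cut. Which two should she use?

She cannot tell until she has tested AC, AD, BC and BD with the nickase. Choosing AC assumes that nuclease rankings carry over, yet AD could be her best pair. A guide that cuts poorly with a high-specificity nuclease, including one with a lengthened or shortened spacer, can support efficient paired nicking. The reason is unsettled. D10A has no need for RuvC cleavage, and a strong partner may also compensate for a weaker one.

She should transfect each pair in three independent replicates, alongside a non-targeting control and each guide alone with nickase, holding total DNA constant. She then measures the transfected fraction near day 3 and the CD81-negative fraction near day 10:

Score = (CD81-negative fraction − control background) / transfected fraction.

Differences within replicate variation count as ties. After repeating the leaders and sequencing across both nicks, she takes the best reproducible pair, settling ties by predicted off-targets. Evidence for rescue covers few loci, so D may still disappoint, but she should discard it only if both AD and BD clearly lose.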